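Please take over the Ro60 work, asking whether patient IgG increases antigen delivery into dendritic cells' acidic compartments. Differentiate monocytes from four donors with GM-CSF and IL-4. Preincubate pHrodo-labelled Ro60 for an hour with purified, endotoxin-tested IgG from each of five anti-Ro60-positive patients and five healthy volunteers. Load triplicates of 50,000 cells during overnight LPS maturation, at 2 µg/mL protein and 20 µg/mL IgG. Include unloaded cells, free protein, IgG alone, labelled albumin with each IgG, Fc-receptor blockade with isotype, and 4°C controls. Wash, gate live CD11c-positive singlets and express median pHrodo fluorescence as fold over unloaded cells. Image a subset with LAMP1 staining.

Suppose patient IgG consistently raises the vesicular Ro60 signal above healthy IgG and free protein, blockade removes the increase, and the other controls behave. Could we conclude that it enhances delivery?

Since pHrodo brightness reflects both the amount of protein and the acidity around it, I first ask whether the claim outruns the dye. It would if the claim concerned total uptake or antigen presentation. Here it concerns arrival in acidic compartments, so both greater entry and greater routing into acidic vesicles count as delivery.

Could IgG simply make those vesicles more acidic? Labelled albumin with each IgG should reveal a general change in acidity or fluid uptake, and it shows none. Ro60 complexes could signal in ways that IgG alone does not, particularly if the protein carries RNA, and proteolysis could relieve dye quenching. Those effects might alter the size of the increase, so fluorescence is not a molecule count. Still, as a complete explanation, they would require complexes to engage Fc receptors without those internalizing receptors carrying in extra antigen, which seems unlikely.

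The label also modifies the protein and could mask epitopes or promote aggregation. Masking would tend to weaken the patient effect, while pre-existing aggregates would be present with healthy IgG and free protein too. Antibody-coated material stuck outside the cell should be dim at neutral pH, and the 4°C control and vesicular images argue against that explanation. IgG alone covers changes in autofluorescence.

LPS reduces fluid uptake and changes Fc-receptor expression and lysosomal activity as the cells mature. However, antigen is present during that transition, and the compared groups all receive LPS, so it defines the setting without explaining the difference. Endotoxin testing makes unequal stimulation by contaminated IgG unlikely. The blocking antibody could have nonspecific effects, but the isotype comparison addresses the main ones.

I would go ahead as planned and, given those results, conclude that patient IgG enhances Fc-receptor-dependent delivery of Ro60 into acidic compartments of these maturing dendritic cells. I am fairly confident in that reading, and the risk of an artefact producing the whole pattern seems low.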